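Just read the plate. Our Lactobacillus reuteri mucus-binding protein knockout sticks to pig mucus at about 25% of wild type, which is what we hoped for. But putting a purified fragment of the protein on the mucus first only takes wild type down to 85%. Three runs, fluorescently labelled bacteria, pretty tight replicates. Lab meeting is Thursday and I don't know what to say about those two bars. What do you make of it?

I'd say the knockout supports a role for the protein in mucus binding, while the blocking experiment is inconclusive. The two bars don't contradict each other, because competing with a fragment is much harder than removing the adhesin.

Most likely, the fragment isn't occupying enough sites. Mucus offers a huge number, and a bacterium carrying many multi-repeat adhesins easily outcompetes a weakly binding monomer. If you washed before adding bacteria, much of it may have come off. Next time, preincubate for an hour and keep it present throughout, trying roughly 0.1, 1 and 10 µM alongside buffer and matched BSA controls. Use the lowest mucus coating that gives a solid signal.

The next possibility is that the fragment is misfolded or lacks part of the binding region. The quickest way to distinguish these from underdosing is an ELISA against its tag, comparing mucus with blocked, uncoated wells. Good binding argues for pushing the dose. If binding is poor, check for aggregation by size exclusion and consider a longer construct with more repeats.

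Finally, the knockout could lose adhesion partly indirectly. These proteins can also drive autoaggregation in L. reuteri, so wild-type clumps may boost the fluorescence in a way that treating the mucus won't block. If the protein binds itself, fragment on the mucus might even catch bacteria, replacing the sites it covers. Look at both strains in the wells under a microscope, with and without fragment, and compare their settling over a few hours. Check fluorescence per cell too, unless you already normalise each strain to its input. Both checks should fit in before Thursday.

Extra wild-type clumps with the fragment would suggest such bridging, though not prove it. If you see them, test whether fragment-coated wells capture wild type but not the knockout, and try blocking with a different protein that shares the mucus ligand.

At the meeting, show the three run means on each bar and say, "Deletion reduces adhesion by 75%. The fragment gives a 15% reduction under one condition, and I'm testing its dose and activity next." Point out that complete blocking would only be expected to reach the knockout's 25%, so you have about a fifth of the possible effect. If competition stays weak, complementing the knockout is the strongest next step, with antibody Fab blocking as an alternative.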